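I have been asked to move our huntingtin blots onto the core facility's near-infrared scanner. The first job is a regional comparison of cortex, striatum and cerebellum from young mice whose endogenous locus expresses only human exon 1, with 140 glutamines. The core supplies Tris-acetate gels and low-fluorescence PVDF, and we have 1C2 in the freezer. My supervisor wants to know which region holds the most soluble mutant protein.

A rushed scan could score every region as empty although the protein is present. At endogenous levels, 1C2 can overlook this fragment and PVDF can lose it, whatever the detector. I will bring nitrocellulose and use mEM48, which shows both soluble and aggregated forms. An exon 1 transgenic lysate of matching repeat length will position my measurement boxes, since the band can sit around 100 kDa on Tris-acetate, against 50 kDa on Tris-glycine gradients. Experience varies among labs, so I will first verify detection with knock-in and wild-type lanes.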